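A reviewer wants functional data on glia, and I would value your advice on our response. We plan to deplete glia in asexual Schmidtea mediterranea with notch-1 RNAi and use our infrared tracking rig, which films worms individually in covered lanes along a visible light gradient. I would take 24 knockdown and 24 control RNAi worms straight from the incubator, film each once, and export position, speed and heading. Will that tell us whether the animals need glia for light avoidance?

Most of the phototaxis defect in these worms appears only after sustained stimulation. Rested notch-1 knockdowns reach the dark in two to three minutes, just behind controls. After 20 minutes of shaking under direct light, they arrive late or not at all, while controls behave normally. Even precise tracking will miss most of this if every worm comes straight from the incubator.

1. Film a rested baseline. Start each worm at the middle of its lane and extract its position every minute for five minutes. House the worms individually so that you can pair their runs.
2. Put both groups on an orbital shaker at 50 to 100 rpm for 20 minutes, with an LED shining directly on them from 25 to 30 centimeters. Check that the water stays at its starting temperature.
3. Return them to the lanes after a short delay, identical for all, and film again.
4. Run some worms from each group twice without stimulation to measure the effect of repetition.
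5. Compare mean positions with the midpoint using one-sample t-tests, leaving out time zero and applying a Bonferroni correction. This tells you only whether a group differs from chance.
6. Subtract each worm's baseline score from its second score, and compare those changes between groups. Keep animals that never reach the dark.
7. Use your speed and heading exports to distinguish slow crawling from poor steering, and confirm glial loss with a marker.

Would a deficit mean that the missing glia are responsible? My best guess is yes, although notch-1 is also expressed elsewhere, and silencing it there could reduce tolerance of stress. A firm attribution needs evidence that does not depend on Notch.

For this revision, give the reviewer the paired recordings around the full 20-minute challenge, and present glial loss as the likely explanation of any deficit.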